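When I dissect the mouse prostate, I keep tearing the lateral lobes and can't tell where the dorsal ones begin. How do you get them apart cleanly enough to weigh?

Take the whole urogenital tract out in one piece and separate the lobes submerged in cold PBS under a dissecting microscope. They float apart in liquid, whereas in air they stick together and tear. Lift by the bladder, cut the vasa deferentia and the urethra well below the prostate, and pin the block through the bladder and distal urethra in a dark silicone dish.

At about 10x, clear the fat, which is whiter and shinier than the translucent prostate. Use two pairs of fine forceps and spring scissors, holding only the urethra or connective tissue. Tearing usually comes from pulling on a lobe still tethered by its membrane, so open that first and snip anything that resists.

Identify everything before removing anything. The ventral lobes sit just below the bladder neck, the laterals wrap around the sides of the urethra, and the dorsals lie behind, at the base of the seminal vesicles. Remove the ventrals, then turn the block over and fold the seminal vesicles forward with their attached anterior lobes. Avoid nicking them, as the secretion sticks to everything. Nudge each lateral lobe towards the front and look for a fine cleft between its ducts and the more compact dorsal ones, which low side lighting helps to reveal. Work along that cleft towards the urethra and cut each lobe at its base.

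Keep the lobes in separate drops of PBS, then blot each for the same couple of seconds and weigh it in a tared, capped tube. Use a balance reading to 0.01 mg if possible, since normal laterals weigh only a few milligrams and dry quickly. Pooling left and right helps too.

The dorsal boundary is indistinct even with practice, especially in diseased glands. If you can't find it consistently after trying a few surplus males, weigh the two together as dorsolateral prostate in every animal. That is widely accepted and more reproducible than a guessed split.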